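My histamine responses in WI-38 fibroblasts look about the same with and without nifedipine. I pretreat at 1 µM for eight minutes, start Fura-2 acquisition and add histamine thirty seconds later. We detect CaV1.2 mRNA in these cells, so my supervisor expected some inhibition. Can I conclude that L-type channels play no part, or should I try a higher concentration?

A trace recorded in nifedipine contains whatever the drug does to Ca²⁺ as well as what histamine does. Even 1 µM can raise Ca²⁺ in lung fibroblasts, and a continuing rise could cover up real inhibition. How widely this happens is poorly established, and a higher dose won't settle it.

Since mRNA doesn't prove that channels function, begin by depolarising with roughly 50 mM KCl, lowering NaCl equally. Cells that ignore this yet respond to histamine probably aren't using L-type channels, and I would look at store-operated or TRP entry.

If you see entry, start a fresh recording two minutes before nifedipine and continue through five to ten minutes of exposure, keeping ultraviolet illumination brief. Compute ΔR = R − R₀, with R as the background-corrected ratio and R₀ as its drug-free mean, and compare against vehicle.

Should ΔR rise, use a different class of blocker after checking it alone. Should it stay flat, add histamine without washing out. A positive answer requires a blocker that leaves resting Ca²⁺ unchanged and reduces both the potassium and histamine signals.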